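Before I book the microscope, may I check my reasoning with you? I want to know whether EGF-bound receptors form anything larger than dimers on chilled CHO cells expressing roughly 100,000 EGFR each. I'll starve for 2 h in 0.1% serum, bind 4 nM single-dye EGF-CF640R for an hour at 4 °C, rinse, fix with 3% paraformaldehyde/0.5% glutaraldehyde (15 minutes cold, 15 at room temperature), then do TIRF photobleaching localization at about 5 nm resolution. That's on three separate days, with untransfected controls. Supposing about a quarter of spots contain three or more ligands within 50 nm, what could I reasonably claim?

Each bleaching step locates one dye, and a dimer binds at most two EGFs, so three ligands imply more than one dimer's worth of receptors. Could the fixative have assembled them? Aldehydes form short bridges between proteins already nearly touching, and a receptor's neighbours are overwhelmingly other proteins. Cold fixation with glutaraldehyde should therefore lock receptors in place, without gathering them as an antibody can.

As for chance neighbours, you have roughly 50 to 100 receptors per square micrometre, but resolvable spots require a much lower labelled density. Even at ten labels per square micrometre, random placement puts two others within 50 nm less than 1% of the time. Random dimers would give a few percent, still well below a quarter.

So, with clean untransfected controls and agreement across days, you could claim that EGF-bound receptors form assemblies larger than dimers on these chilled cells. Report the quarter as a fraction of analysed spots, and ligand counts as minimum sizes, since unoccupied receptors are invisible. I'd book the microscope.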